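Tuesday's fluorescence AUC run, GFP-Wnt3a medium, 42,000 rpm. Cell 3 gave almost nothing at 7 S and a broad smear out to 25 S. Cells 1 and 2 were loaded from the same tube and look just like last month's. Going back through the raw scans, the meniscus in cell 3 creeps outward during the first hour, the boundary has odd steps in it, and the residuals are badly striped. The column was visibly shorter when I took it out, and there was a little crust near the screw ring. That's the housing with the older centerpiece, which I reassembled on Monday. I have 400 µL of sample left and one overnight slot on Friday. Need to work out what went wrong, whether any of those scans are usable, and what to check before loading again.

Cell 3 leaked, as the moving meniscus, shorter column and crust show. The resulting convection explains the steps, striped residuals and apparent 25 S smear, and cells 1 and 2 show that the sample is fine. Exclude all of cell 3, including the later scans, because the boundary was already disturbed.

The likeliest cause is a poor seal from Monday's assembly, followed by a scratched or warped centerpiece, then a leaking fill port. Before Friday:

1. Dismantle and clean the cell, and check the rotor hole and chamber for residue.
2. Inspect the centerpiece faces, septum and windows under magnification. Retire anything scratched, chipped or cracked.
3. Reassemble free of lint with fresh window and fill-port gaskets. Lightly lubricate the screw ring and its washer, and torque to specification, typically about 120 inch-pounds for standard cells.
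4. If you can get a short daytime spin, run buffer at 42,000 rpm for an hour, with a little fluorescein so that you can follow the meniscus. Weighing before and after also reveals loss.

Your 400 µL is about one standard fill, so I'd load it into cell 1 or 2 and test the old centerpiece another day. Watch the first scans while there is still time to stop. If cell 3 was only a replicate, you may not need to repeat it.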